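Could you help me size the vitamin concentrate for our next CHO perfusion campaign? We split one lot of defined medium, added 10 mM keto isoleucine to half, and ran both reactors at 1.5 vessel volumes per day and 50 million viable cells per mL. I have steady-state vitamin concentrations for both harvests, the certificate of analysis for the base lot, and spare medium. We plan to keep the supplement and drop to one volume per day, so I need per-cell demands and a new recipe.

Measure riboflavin in each finished medium before calculating demand. Keto isoleucine can deplete it before any cells are present, perhaps by more than half at your dose. Using the certificate would count that loss as consumption and carry it into your recipe. The evidence is semi-quantitative, and the rate and biological effect are unknown, so you need your own numbers.

1. Prepare both media as you did for the runs. Assay riboflavin itself, because its breakdown products may be invisible. Use a labeled internal standard or standard addition to exclude ion suppression. Also check pH, osmolality and keto acid concentration.

2. Hold cell-free portions under your storage, feed and reactor conditions, and sample over time. Use these to set hold limits and estimate what the reactors received.

3. Calculate q = [D × (Cin − Cout) − L]/Xv. Here D is perfusion rate, Cin and Cout are that reactor's own inlet and outlet concentrations, L is chemical loss in the vessel per volume per day, and Xv is viable cell density.

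4. If the loss exceeds assay variability, try adding keto isoleucine just before use or feeding it separately, with light excluded. You could also replace the missing riboflavin. These remedies are unproven, so assay the result.

5. Check whether restoring riboflavin changes growth, titer or uptake. Cells short of a vitamin may consume less than they need.

6. Size the new inlet as Cin = Ctarget + (q × Xv + L)/Dnew, where Ctarget is the residual concentration you want. That much must actually reach the reactor after storage, so confirm it at the feed line in a small run.

Thiamine should need no allowance for this chemistry. It forms adducts in warm medium, but its concentration stays essentially unchanged.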